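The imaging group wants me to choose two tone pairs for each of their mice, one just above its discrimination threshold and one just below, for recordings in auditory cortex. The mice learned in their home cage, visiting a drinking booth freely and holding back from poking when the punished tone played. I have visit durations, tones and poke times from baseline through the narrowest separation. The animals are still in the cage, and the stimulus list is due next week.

A rushed list would probably space the tones too widely, so that a pair labelled "below threshold" might be one the mouse can distinguish. Mice flit through the booth with no apparent interest in drinking, and counting that as restraint raises false alarms and flattens d′. I need to deal with those visits before picking any frequencies.

First, I'll graph baseline safe-visit durations, keeping poked and unpoked visits apart. I'm looking for a tight cluster of very short, unpoked visits ahead of the wide spread of drinking visits. If it isn't there, I won't exclude anything.

Second, I'll commit to a boundary that encloses the cluster and almost no pokes, before I score anything. I can't borrow a value, because the cluster's position varies between rigs.

Third, I'll remove every visit under that boundary, whichever tone played and whatever the mouse did. Longer visits without pokes still count.

Fourth, for each animal and separation, I'll compute (unpoked visits + 0.5)/(visits + 1). Punished visits give H, and safe visits from matching days give F.

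Fifth, using the normal quantile function z, I'll find where d′ = z(H) − z(F) passes 1. I'll also follow the criterion, −[z(H) + z(F)]/2, since mice hold back more as tones converge.

Sixth, I'll repeat this with slightly different boundaries and with no exclusion, and send both the filtered and unfiltered thresholds. Some fast exits are responses to the tone, so the filtered value isn't the truth either. Heavier losses among punished visits would point to that, and collapsing hit rates would make me distrust the filter. I can't predict how far the estimates will differ, so where practical I'll choose pairs that bracket both.

Before signing off, I'll look for slower pokes to the punished tone at the narrower pair, which would suggest discrimination my scores miss. I'll also rerun an easy separation, where recovery would show that the mice were still following the task.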